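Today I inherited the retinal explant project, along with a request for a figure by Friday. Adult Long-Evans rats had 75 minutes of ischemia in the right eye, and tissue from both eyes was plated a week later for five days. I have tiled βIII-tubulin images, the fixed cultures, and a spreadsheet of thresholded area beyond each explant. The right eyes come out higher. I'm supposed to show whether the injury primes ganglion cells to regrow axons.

What catches my attention is that tubulin is the only label, and only one side was ischemic. That side should shed more Müller cells and astrocytes, some of them βIII-tubulin-positive. I could get this spreadsheet with identical axon growth in both eyes.

So I need GFAP on those cultures, plus a nuclear stain. Nuclei alone won't settle it, since glial processes can stretch out while their cell bodies stay inside the tissue.

I'll scramble the filenames, offset each explant outline by 200 µm, and count crossings only for fine, continuous fibers with tubulin and no GFAP. Subtracting the GFAP channel is tempting, but I'd lose axons growing over glia, particularly on the injured side. I'd better book the confocal for those spots. Then I'll take a mean per retina and plot right against left for each rat.

If restaining fails, I can offer provisional counts of clearly traceable fibers and say that the larger area may represent axons, glia, or both. The priming could well be real, but I can't tell from area.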